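Which real cases does a threshold throw away? In microarray searches for inherited DNA gains and losses, it tends to discard the short ones. Scores increase with the number of probes covered, so a strict cutoff rejects small true variants while admitting long, weak artifacts.

In neuronal cultures, it misses the dim ones. An enzyme can silence a synapse while its accompanying fluorescent tag remains undetectable, so sorting by fluorescence labels some silent synapses as active. Both criteria pile their mistakes onto one class.

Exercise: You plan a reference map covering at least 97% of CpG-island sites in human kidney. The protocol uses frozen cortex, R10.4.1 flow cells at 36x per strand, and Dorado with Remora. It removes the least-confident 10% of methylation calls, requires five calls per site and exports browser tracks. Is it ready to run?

Solution: Confidence is the sorting criterion here, and persistently ambiguous CpGs probably correspond to the short variants and dim synapses. Failures cluster at particular sites, apparently mostly unmethylated ones, so the map risks being both incomplete and too methylated.

This filter can drive about 10% of island sites below five calls despite 36x coverage, which would miss the target. Run a pilot first. With a fixed genome-wide threshold, record total calls N and passing calls V. In each genomic context, divide the number of sites with N ≥ 5 and V < 5 by all its sites, reporting N < 5 separately. If filtering leaves islands under 97%, test a looser threshold or another caller against bisulfite data.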